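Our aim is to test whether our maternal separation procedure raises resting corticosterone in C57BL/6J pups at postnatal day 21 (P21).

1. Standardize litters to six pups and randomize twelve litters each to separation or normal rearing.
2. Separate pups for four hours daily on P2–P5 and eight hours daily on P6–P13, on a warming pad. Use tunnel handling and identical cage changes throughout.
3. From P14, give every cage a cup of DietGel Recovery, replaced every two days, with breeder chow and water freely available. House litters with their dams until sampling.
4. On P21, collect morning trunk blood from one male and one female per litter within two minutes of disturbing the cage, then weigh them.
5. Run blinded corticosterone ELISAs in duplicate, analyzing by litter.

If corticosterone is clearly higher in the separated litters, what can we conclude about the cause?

Eight hours away from the dam is a third of each day without milk, repeated for eight days while the pups are roughly doubling in weight. They can make some of that up on reunion, but I would expect a risk of smaller, less mature pups at P21. The warming pad deals with most of the chilling, though it does nothing about missed feeds, and undernutrition can raise corticosterone by itself.

That makes me look at the gel. A typical cup holds about 55 grams, so each cage gets perhaps 30 kilocalories a day with very little protein. This is comparable to the daily needs of several pups, and smaller ones might favor it over hard chow. However, the dam will eat some, milk and chow remain available, and both groups get the same offer. If separated pups use it differently, that is itself a consequence of separation. The gel could change the size of the effect, but it would not undermine the randomized comparison.

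Could the sampling create the difference? Corticosterone takes around three minutes to rise appreciably after disturbance, so finishing both pups within two should capture resting levels, even if separated pups are more reactive. The last separation was eight days earlier, and the hormone clears over tens of minutes, so I can dismiss carryover from that session. Keeping the dams in place avoids acute weaning stress, while matched cage changes, blinding and analysis by litter cover the other obvious ways of being misled.

I would therefore conclude, with good confidence, that this separation procedure raises morning resting corticosterone at P21 under these housing and feeding conditions. That answers the stated aim, and I would run the outline as written. My one precaution is to attribute the rise to the whole procedure, since it combines lost maternal contact, missed feeding and any change in the dam's behavior. The terminal weights may hint at a nutritional contribution, but normal weights would not exclude an earlier deficit followed by catch-up growth.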